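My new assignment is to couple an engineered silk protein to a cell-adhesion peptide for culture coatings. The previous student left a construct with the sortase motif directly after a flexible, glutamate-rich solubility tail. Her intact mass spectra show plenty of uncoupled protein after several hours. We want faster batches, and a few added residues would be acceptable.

I should insert a ten-residue glycine-serine spacer between the glutamates and the motif. An acidic patch in that position can impede sortase even when the chain is flexible, so simply waiting longer may disappoint. A lone glycine would probably allow high conversion over hours, but speed is my priority, and the longer spacer may need only half an hour with plentiful peptide. That estimate may not carry over to silk. I will check it at room temperature with our actual peptide concentration, measuring masses half-hourly for four hours.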